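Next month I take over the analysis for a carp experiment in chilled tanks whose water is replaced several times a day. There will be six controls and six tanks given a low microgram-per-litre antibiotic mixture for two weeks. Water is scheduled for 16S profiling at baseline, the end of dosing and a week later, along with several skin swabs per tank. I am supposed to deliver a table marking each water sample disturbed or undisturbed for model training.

That last collection comes after a week of clean water in rapidly flushed tanks. By then, treatment explains only about a third as much variation as at the end of dosing, and water is hard to tell from controls. Skin stays detectably different, but I cannot borrow its result.

Does water really lose the signal sooner? My guess is that flushing contributes, though partial recovery in both, seen more easily with more swabs, would fit too. I will compare them at equal sample numbers.

For the table, I will equalise read depth and compare treated-to-control Bray–Curtis distances with control-to-control distances within each date. I will also check whether affected taxa remain depleted. Washout water gets "recovering" if either difference persists, and otherwise "no detectable disturbance".

Would these labels reduce false alarms? I suspect so, and will compare them with dosing labels on held-out tanks at equal end-of-exposure sensitivity, setting rules on training tanks alone. Until then, I will release only confirmed end-of-dosing samples as positives.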